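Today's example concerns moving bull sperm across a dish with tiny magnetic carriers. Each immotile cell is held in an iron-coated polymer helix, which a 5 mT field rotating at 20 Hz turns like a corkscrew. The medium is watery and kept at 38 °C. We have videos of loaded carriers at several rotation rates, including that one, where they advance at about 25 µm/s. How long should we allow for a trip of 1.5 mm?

You may remember that magnetic steering can upset a sperm speed prediction. That happens when a beating cell pushes a cap, and we use its field-free speed to predict its motion in a static field. Holding the head probably changes the waveform, and the cell can go about 1.6 times faster.

Now look at what supplies the thrust here. The cell is immotile, and the rotating field drives the helix. There is no beat to respond to restraint, so we can treat the sperm as passive cargo and do the ordinary calculation.

First, calibrate the image scale and frame interval, and track the loaded carriers. We use loaded ones because their motion already includes the drag of the cell.

Second, measure displacement along the intended direction over many complete turns, and divide by elapsed time. This keeps the wobble within each turn from inflating the speed. Check nearby debris for background flow, and subtract any that you find.

Third, plot forward speed against rotation frequency. While the helix keeps up with the field, the relation should be roughly linear. Above the step-out frequency, the magnetic torque can no longer keep it in step, and speed falls. Make sure that 20 Hz sits comfortably within the linear range.

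Fourth, divide distance by forward speed. We have 1,500 µm divided by 25 µm/s, which is 60 seconds. Repeat that division for each carrier to see how much allowance the slower ones need.

Finally, run the trip in the same medium and at a similar height above the dish floor, since nearby surfaces affect drag. Under those conditions, you should plan on about one minute.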